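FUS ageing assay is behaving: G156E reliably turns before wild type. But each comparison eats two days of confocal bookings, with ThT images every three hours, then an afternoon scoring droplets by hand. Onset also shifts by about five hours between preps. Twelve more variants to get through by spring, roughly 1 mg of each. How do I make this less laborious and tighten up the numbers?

Move the kinetics to a plate reader and keep the confocal for endpoints.

1. Run four 30 µL wells per variant in a sealed, nonbinding 384-well plate with 20 µM ThT. Read from below at 440/485 nm every 15 minutes, without shaking. At 10 µM FUS, that's about 65 µg untagged protein per variant.
2. Spin stocks before triggering droplets, since stray seeds probably explain your drift. Use single-use aliquots and check A260/280 for RNA carryover.
3. Include wild type and G156E on every plate, and report half-times relative to wild type across three runs, ideally with independent preps.

First confirm that G156E still turns first, as FUS can give weak bulk ThT signals. If the curves disappoint, use unattended widefield imaging and score droplet circularity in CellProfiler. Check any variant that never seems to turn by negative-stain EM, since droplets may stay round and equally bright while fibrils form.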